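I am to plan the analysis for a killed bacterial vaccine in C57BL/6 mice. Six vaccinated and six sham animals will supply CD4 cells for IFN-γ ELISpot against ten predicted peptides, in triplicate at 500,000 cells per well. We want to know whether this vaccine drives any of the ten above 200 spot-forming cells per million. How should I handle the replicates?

This is whole-organism priming read out by single peptides. The response probably scatters over many epitopes, leaving some too faint to see, and in a hunt for tetramer candidates I could lose good ones that way.

But our threshold is 100 spots per well. An epitope giving five spots falls short whether I detect it or not. The response to the vaccine is itself what we are measuring, so the immunization stays as planned.

I'll average each triplicate, subtract that animal's no-antigen count, and double the result to get spots per million. With the mouse as my unit, I'll compare against shams and report each peptide's mean and confidence interval beside the threshold.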